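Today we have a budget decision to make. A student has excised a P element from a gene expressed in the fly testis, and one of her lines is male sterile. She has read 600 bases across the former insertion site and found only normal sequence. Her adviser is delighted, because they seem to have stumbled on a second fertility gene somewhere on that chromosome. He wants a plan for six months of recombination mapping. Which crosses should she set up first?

She should first cross to a deficiency spanning the original gene, because the whole project assumes that gene is undamaged. Her read cannot show that. An excision chromosome may have gained or lost a few bases one or two kilobases away, though we don't know how commonly. So she also sequences the complete gene, promoter included, and at least two kilobases in each direction, alongside the parental insertion chromosome. If she confirms a new indel and the males are sterile over the deficiency, her next experiment is rescue with the original gene. If they're fertile, mapping elsewhere makes sense.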